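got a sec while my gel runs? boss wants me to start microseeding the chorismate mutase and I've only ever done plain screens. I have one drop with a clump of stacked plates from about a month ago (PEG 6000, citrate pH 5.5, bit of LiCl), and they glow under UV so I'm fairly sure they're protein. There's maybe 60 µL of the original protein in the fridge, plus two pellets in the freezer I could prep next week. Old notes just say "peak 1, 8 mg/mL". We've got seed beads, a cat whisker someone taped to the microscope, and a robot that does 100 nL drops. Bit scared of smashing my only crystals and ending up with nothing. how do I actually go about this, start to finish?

Go ahead and smash them, since one clump makes seeds for hundreds of drops. For insurance, leave a few plates behind and reseal.

Photograph the drop, add 5 µL reservoir, crush with a glass probe, and rinse into a bead tube with 50 µL reservoir. Vortex for two minutes, icing between bursts. Make tenfold dilutions in reservoir to 1:10,000 and freeze aliquots at −80 °C.

Spin the old protein and recheck its concentration. Seed one 96-well screen with 100 nL protein, 80 nL reservoir and 20 nL undiluted seed, if your robot manages that. Then try dilutions, or whisker streaks, in your original condition with 10 to 20% less PEG, plus unseeded controls.

Check over a week. Showers mean dilute further, and clear drops need more PEG or fresher protein. "Peak 1" might be an oligomer, and these can slowly re-equilibrate in the fridge and stop crystallizing. So prep one pellet meanwhile, seed each peak separately the day it elutes, and flash-freeze the rest.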